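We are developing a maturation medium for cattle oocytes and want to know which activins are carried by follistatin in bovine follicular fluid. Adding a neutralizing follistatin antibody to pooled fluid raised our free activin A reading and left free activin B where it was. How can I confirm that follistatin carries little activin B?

Most people would first repeat the assay with a more sensitive ELISA, but that cannot reveal ligand that was never freed. An antibody may dislodge just one of two ligands, even where their contact sites overlap.

Instead, assemble each activin on immobilized follistatin, and only then add antibody or control IgG, keeping activin constant. Wash, detect the remaining activin, and compute the displaced fraction from blank-corrected signals as 1 − (antibody / control). Unless activin B comes off, its unchanged reading is uninformative, and you should measure its follistatin complexes directly.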